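Can you break cells open too thoroughly? Think of sonicating E. coli to get an extract that makes protein. Up to a point, more energy helps. At about twice the optimum, the extract loses activity, possibly because you have released interfering nucleic acids and debris.

Or think of collecting nuclei from frozen shrimp digestive gland. Thawing in buffer sets them free, and adding the customary detergent can wreck them, probably because they are already exposed. Both preparations repay extra force with less usable material.

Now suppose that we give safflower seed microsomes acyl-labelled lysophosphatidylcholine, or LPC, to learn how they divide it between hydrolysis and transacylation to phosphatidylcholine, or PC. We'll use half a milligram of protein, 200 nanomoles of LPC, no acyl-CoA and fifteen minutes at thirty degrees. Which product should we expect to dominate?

We aren't lysing anything, but we have again picked a forceful setting without asking whether the useful range ends sooner. Our force is substrate, and our usable material is PC. These membranes carry about fourteen nanomoles of LPC per milligram, so we're adding nearly thirty times their supply. The analogies can't name the winning product. Limited experience with safflower points to free fatty acid, for reasons unknown, and we might wrongly call transacylation minor.

We can't omit substrate as we could detergent. Instead, measure the resident LPC and match it or go slightly under, here about six nanomoles. Then, if you use oleoyl-LPC, expect roughly three quarters of the product label to go through transacylation, provided you include diacylglycerol, which probably forms from the new PC. When you want nanomoles, first multiply your stock specific activity by added LPC over total LPC.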